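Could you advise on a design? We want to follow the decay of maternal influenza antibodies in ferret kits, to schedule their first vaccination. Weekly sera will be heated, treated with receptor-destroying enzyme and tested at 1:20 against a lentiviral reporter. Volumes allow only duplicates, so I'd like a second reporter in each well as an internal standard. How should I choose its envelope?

Choose it by how it behaves in your samples, since every reading will be expressed relative to it. When a treatment shifts the reference, the shift passes for a change in the subject. Chemically glycated tendon fibrils, for instance, can seem unusually stretchy just because their starting spacing has shortened.

If kit serum lowers your standard, relative target infectivity will rise. Maternal antibody would seem to drop below your threshold early, and you might vaccinate too soon.

The customary envelope, VSV-G, carries that risk: ferret sera can neutralize it nonspecifically despite both your treatments, though mouse sera leave it alone. The reason is unknown.

Start with RdPro, derived from RD114. The evidence is slim, so first titrate several antibody-positive and antibody-negative ferret sera against it, including kit samples at 1:20, using your own cells and treatment. Accept it if its background-subtracted signal stays within the scatter of no-serum wells, without drifting with dose.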